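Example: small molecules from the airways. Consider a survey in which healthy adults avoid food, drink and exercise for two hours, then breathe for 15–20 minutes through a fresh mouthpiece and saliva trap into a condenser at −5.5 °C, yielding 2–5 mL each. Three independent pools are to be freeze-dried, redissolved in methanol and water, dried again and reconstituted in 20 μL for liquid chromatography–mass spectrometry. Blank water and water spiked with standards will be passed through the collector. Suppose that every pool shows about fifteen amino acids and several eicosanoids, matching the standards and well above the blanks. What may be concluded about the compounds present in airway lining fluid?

If your identifications were correct and the conclusion still proved wrong, I would look upstream of the collector. The blanks test the apparatus and processing, and the spikes test recovery and identity, but neither passes through a mouth. Every real sample does, and saliva contains both amino acids and eicosanoids. The trap catches drool and large drops, but fine droplets formed in the mouth and throat can pass it.

Very little would be needed. Condensate is almost entirely water vapour, with lining fluid diluted very roughly ten-thousandfold, so each collection holds only a few tenths of a microlitre of it. A similarly invisible volume of saliva could rival that contribution for many of these compounds. Pooling lets one contaminated donor supply a whole pool, and drying concentrates oral and airway material equally. Fasting removes food residues but leaves salivary and bacterial products. Agreement among three pools does not help, because all share the same route. An oral contribution is therefore quite plausible, and could dominate for individual compounds.

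You may conclude that these compounds occur in orally collected breath condensate. Many probably occur in lining fluid too, but these data cannot establish which ones, or their concentrations. To assign a source, analyse matched saliva and measure amylase in individual condensates with an assay sensitive enough for such dilution, then calculate whether the implied saliva volume could explain each signal. Confirm the important compounds in samples that bypass the mouth, such as condensate from an endotracheal tube or bronchoscopic samples.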